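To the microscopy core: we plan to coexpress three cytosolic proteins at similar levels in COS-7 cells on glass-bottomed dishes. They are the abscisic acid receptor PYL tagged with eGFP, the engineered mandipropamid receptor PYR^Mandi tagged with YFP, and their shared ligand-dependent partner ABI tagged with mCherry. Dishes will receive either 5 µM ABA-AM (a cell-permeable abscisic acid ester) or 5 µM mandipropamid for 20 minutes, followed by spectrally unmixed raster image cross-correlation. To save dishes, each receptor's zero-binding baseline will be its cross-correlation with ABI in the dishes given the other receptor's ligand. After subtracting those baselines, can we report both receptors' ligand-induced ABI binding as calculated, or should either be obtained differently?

Using one ligand as the other receptor's blank works when each receptor is blind to its neighbour's ligand, as is usual for dimerisers built from unrelated proteins. Your receptors are close relatives, and one was engineered from an abscisic acid receptor, so the two directions need separate consideration.

For PYL, the assumption is reasonable. Mandipropamid binding required several substitutions that reshape the pocket, and a natural receptor lacks them. PYL in mandipropamid should therefore give you a fair unliganded baseline.

The reverse is less secure. The substitutions in PYR^Mandi should greatly weaken abscisic acid binding, but it retains the parent fold and ABI interface. Moreover, ABA-AM is cleaved to a charged acid that can accumulate inside cells, so 5 µM in the medium does not cap the cytosolic concentration. Overexpressed ABI could further stabilise a weakly liganded receptor. These receptors can also dimerise, which leaves a possible indirect link through PYL. Any resulting association would be subtracted as background, making mandipropamid-induced binding look too small, and your two treatments could not reveal the error.

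The overlap between eGFP and YFP mainly adds noise after proper unmixing, and you are correlating each with the well-separated mCherry. Dark mCherry molecules lower the apparent binding for both receptors, but do not invalidate a ligand-induced change. Competition for ABI could depress the idle receptor's basal association, though that should be small to begin with. None of these calls for a redesign.

Report PYL binding as planned, but obtain the PYR^Mandi baseline by imaging the mandipropamid dishes before adding ligand, which costs no extra dishes. A response of PYR^Mandi to ABA-AM is a plausible risk rather than an established fact, but your subtraction depends on its absence. I am fairly confident that the PYL baseline is sound.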